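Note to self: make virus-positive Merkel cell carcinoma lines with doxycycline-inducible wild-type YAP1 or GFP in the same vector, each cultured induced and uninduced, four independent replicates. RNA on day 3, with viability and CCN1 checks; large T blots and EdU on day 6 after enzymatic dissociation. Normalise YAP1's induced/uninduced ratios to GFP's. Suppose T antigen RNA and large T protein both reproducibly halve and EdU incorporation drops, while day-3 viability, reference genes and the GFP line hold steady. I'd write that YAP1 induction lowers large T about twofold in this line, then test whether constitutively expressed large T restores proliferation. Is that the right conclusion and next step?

A twofold drop is modest enough that doxycycline, the burden of expression or a difference between the derived lines could each be a candidate explanation. Comparing each line with its uninduced self removes baseline differences, and a steady GFP line argues against the drug or the vector being responsible. Four independent replicates, with RNA and protein agreeing, make blot noise an unlikely cause.

Dying cells or a general fall in transcription could also lower T antigen, but the RNA is already down on day 3, when viability and reference genes are steady. That does not establish viability on day 6, although later toxicity could not explain the earlier fall. CCN1 tells you whether wild-type YAP1 is transcriptionally active. YAP1 may also change how these cells clump or attach, which would matter if you sampled only loose cells, but dissociating the cultures enzymatically addresses that concern.

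What remains open is the order of events. YAP1 might suppress viral transcription and thereby slow proliferation, or slow proliferation by another route, with T antigen falling as a consequence. Your sentence holds either way, because it says that induction lowers large T in this line without claiming direct repression or attributing the EdU drop to it. You don't need promoter studies or more lines to support that wording.

The rescue goes straight at the causal question. If maintaining large T restores EdU incorporation while YAP1 is induced, that supports its loss contributing to the arrest. If it does not, restoring large T alone is insufficient. That would still leave room for a contribution, since small T comes from the same early region and may fall alongside it, and YAP1 may have independent effects on growth. Either result narrows the explanation, and neither possibility needs settling before you try it.

On the results you describe, the conclusion is properly limited and the next experiment follows from it. Write that YAP1 induction lowers large T about twofold in this line, and go ahead with the constitutive large T rescue.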